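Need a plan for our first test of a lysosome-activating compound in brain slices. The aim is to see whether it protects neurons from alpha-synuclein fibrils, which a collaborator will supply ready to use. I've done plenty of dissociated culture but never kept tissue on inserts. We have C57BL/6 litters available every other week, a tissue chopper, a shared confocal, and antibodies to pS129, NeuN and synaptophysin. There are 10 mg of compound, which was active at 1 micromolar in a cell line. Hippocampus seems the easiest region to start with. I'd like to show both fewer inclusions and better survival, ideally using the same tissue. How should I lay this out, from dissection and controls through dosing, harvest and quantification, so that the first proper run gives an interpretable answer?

Run a fibril-only pilot first, because wild-type slices often develop inclusions with little neuron loss. Request mouse fibrils, which seed mouse tissue better, and confirm they're sonicated.

- Chop P5 to P7 hippocampi at 350 microns. Plate three or four intact slices per 0.4 micron PTFE insert over 1 mL of 50% MEM, 25% horse serum and 25% HBSS with glucose and glutamine. Keep the tops exposed and feed three times weekly.
- After a week, pipette about 1 microgram of fibrils onto each slice, decontaminating tools with 1% SDS. Harvest at two, three and five weeks, and test 0.3, 1 and 3 micromolar compound for toxicity alongside.
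- For the proper run, cross PBS or fibrils with vehicle or the highest tolerated dose, adding monomer and NMDA-killed controls. Use about six pups across three litters, splitting each among the main groups and treating pup as your replicate.
- Start dosing three days after seeding, to avoid simply altering uptake, and renew at each feed. Freeze DMSO aliquots and keep final DMSO at 0.1% or below.
- Fix in 4% paraformaldehyde and co-stain pS129 and NeuN. Quantify inclusion area per neuron and neuron counts, blinded, at matched depths.

If the pilot shows no loss, make inclusions your primary endpoint and synaptophysin secondary. Testing survival may then require AAV synuclein overexpression.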